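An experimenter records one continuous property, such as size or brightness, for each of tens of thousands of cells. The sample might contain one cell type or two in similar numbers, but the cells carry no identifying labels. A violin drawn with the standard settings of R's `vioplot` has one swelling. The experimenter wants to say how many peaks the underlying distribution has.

Two equally common types, each with Gaussian spread σ, produce two peaks once their means differ by more than 2σ. Plotting spreads every observation again by a Gaussian bandwidth h. Variances add, so the visible threshold becomes 2√(σ² + h²). Between these thresholds, real peaks merge on the page. Default `vioplot` can lose a separation near 2.5σ despite abundant data, and its h need not match textbook rules.

The decision therefore needs a check without a bandwidth. Run `diptest::dip.test(x)`, read a small p-value as evidence against one peak, and inspect the shape with `DataVisualizations::MDplot(x)`.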